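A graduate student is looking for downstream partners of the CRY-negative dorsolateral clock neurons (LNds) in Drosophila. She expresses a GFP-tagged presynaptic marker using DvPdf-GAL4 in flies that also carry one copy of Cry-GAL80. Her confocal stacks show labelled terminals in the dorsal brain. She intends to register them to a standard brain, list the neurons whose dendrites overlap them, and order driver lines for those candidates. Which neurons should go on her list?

The telling detail is the single Cry-GAL80 copy paired with DvPdf-GAL4, a combination that leaves the dorsally projecting, PDF-positive s-LNvs labelled.

**1. Whose terminals might she be seeing?**

They may belong to PDF-positive s-LNvs or to CRY-negative LNds, although retention of the latter is less directly documented. The fifth s-LNv and CRY-positive LNd are switched off. Listing every overlapping neuron would therefore mix s-LNv partners with LNd partners.

**2. Why does CRY in the s-LNvs not guarantee their removal?**

GAL80 inhibits by binding GAL4, so the outcome varies with driver and cell type. Native CRY does not show that enough GAL80 is made. An inadequate ratio is the probable explanation, though it has not been measured.

**3. What should she do before ordering lines?**

She should co-stain for PDF and compare somata and fibres with those of siblings lacking GAL80. She should then add Pdf-GAL80, which blocks this driver in PDF neurons, and image again. Only terminals traceable to PER-positive, CRY-negative LNds should be used to choose candidates.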